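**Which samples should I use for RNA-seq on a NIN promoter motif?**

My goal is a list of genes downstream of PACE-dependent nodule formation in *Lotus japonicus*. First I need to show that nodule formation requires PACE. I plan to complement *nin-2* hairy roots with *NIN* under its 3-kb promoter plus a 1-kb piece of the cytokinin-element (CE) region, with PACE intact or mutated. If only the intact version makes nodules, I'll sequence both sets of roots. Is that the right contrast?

**Best answer**

Change the CE fragment before paying for sequencing. The 1-kb piece does rescue *nin-2*, and mutating PACE in that construct can appear to abolish nodules, although the support for this is photographic, without total nodule counts. With a 5-kb CE fragment, nodules still form when PACE is mutated. Your gene list could therefore describe a dependence created by trimming the enhancer.

Here is what I would do.

1. Use the 5-kb CE region, which is the 472-bp core with 2,399 bp upstream and 2,231 bp downstream. Fuse it to the 3-kb promoter driving *NIN*.
2. Transform *nin-2* with the PACE-intact and PACE-mutated versions together, and inoculate with fluorescent *Mesorhizobium loti*.
3. At 21 days after inoculation, count total nodules and infected nodules separately. Counting only fluorescent ones would confuse failed infection with failed nodule formation.
4. Section some of each kind. Fluorescent nodules should contain bacteria, and the others should contain none.
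5. Score root hair infection threads as a separate outcome. Mutating PACE eliminates all or nearly all of them at either CE length. Deleting PACE at the native locus only reduces them, so keep your wording specific to the construct.
6. Cross-check infection in *nin-15*, which makes nodules but is defective in infection and needs no CE fusion. The intact 3-kb promoter driving *NIN* should restore infection in nearly all root systems. Include a minimal-promoter control, because this leaky allele gives infected nodules on roughly one root system in six anyway.

Why length matters is still open. The short fragment might be only just strong enough, or the longer flanks might carry an element that stands in for PACE. You don't need to resolve that to choose your samples.

Sequence the 5-kb pair, frame the contrast around infection, and drop the premise that nodule formation requires PACE.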